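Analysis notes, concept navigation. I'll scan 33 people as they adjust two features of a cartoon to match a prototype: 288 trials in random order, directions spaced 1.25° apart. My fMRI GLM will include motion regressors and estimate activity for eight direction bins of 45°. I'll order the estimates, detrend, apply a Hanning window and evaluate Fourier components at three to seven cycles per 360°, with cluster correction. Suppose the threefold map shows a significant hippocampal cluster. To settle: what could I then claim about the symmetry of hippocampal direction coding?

Your directions are finely sampled, but the Fourier transform sees only eight numbers. Averaging within bins is not itself a serious threat to a threefold signal, since 45° bins retain about 78% of its amplitude and would not create periodicity from a flat response.

The larger problem is aliasing. Eight samples resolve at most four cycles per revolution, so your threefold and fivefold magnitude maps will be identical, while six mirrors two and seven mirrors one. A true fivefold signal would retain about 47% of its amplitude and appear at three. The Hanning window then mixes neighbouring frequencies at roughly half amplitude, so twofold, fourfold or aliased sixfold activity could also feed the threefold map. Cluster correction cannot separate these sources.

With a valid null, you could claim that hippocampal activity varies with direction, but not that its symmetry is threefold. Fortunately, the acquisition can stay as it is. Refit with 36 bins of 10°, which gives eight trials per bin, retains about 99% of a threefold signal and resolves your whole frequency range. Omit the window and detrending, since direction is already circular. Alternatively, fit sine and cosine regressors for one to seven cycles to the exact trial angles.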